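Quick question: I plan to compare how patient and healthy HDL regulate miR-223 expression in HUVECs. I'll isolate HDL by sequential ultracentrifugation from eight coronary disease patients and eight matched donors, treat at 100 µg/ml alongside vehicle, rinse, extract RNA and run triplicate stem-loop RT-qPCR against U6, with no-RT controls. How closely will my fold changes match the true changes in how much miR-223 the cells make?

Consider what a HUVEC experiences. Before treatment it makes little or no miR-223, which is mainly a product of myeloid cells and the platelet lineage. It is then bathed in HDL that carries mature miR-223 from the donor's blood, cargo that survives ultracentrifugation and may be joined by co-isolated vesicles. Within minutes, particles bind the cell surface, and over the following hours the cell takes up some of their RNA. Rinsing removes free HDL but leaves internalised material and some bound particles.

At lysis, imported and homemade miR-223 are the same molecule, and the stem-loop primer copies both. The no-RT control stays clean because the imported material is real RNA, and U6 only corrects for input.

Delivery would be harmless if it were small beside the cell's own production. Only a tiny fraction of HDL particles carry a miRNA, but 100 µg/ml supplies roughly 10^14 to 10^15 particles per ml to around 10^5 cells. Even one copy per million particles would offer thousands of copies per cell, so modest uptake could overwhelm a near-zero baseline. Cargo can also vary with disease, creating a patient-versus-donor difference without any change in synthesis. A vehicle signal near the detection limit makes the ratios less stable still.

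The fold changes will therefore probably match production poorly. An apparent induction will most likely reflect delivered miR-223, while the cells' own output stays negligible. To separate these, measure pri-miR-223 in DNase-treated RNA with a myeloid positive control, assay miR-223 in each HDL preparation, and repeat the treatment with transcription blocked or Dicer depleted. A rise in mature miR-223 that persists under those conditions, without a rise in the primary transcript, indicates transfer. As planned, the assay measures only cell-associated miR-223.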